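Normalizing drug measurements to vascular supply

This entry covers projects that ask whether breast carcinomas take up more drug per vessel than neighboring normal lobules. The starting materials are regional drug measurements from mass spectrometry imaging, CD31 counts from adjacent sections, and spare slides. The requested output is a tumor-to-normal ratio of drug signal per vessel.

1. Co-stain spare slides for CD36 and CD31. Most normal lobular capillaries can show CD36 without CD31 or vWF, whereas carcinoma vessels mainly show CD31 without CD36. Missing the former inflates normal uptake per vessel.
2. Verify CD36-only profiles by laminin sheaths and single-file red cells, because adipocytes also stain.
3. Divide drug signal per area by the density of verified vessels bearing either marker, counting each once to avoid duplicates.
4. Compare this with the CD31-based answer, because evidence across laboratories is inconsistent and our tissue may differ.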